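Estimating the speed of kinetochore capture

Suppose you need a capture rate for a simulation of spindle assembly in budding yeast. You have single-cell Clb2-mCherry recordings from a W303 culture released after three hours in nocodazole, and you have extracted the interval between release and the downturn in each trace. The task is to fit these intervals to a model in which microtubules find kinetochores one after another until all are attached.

Such a fit assumes that each downturn follows the final capture. After a prolonged arrest, however, half or more of the cells that destroy their Clb2 may start while Mad2 still marks kinetochores. This is slippage, and washout may even encourage it: modelling suggests that inhibition of APC/C grows fragile as unattached kinetochores dwindle. Treating these exits as completed attachment makes capture look too fast.

Collect recordings that also contain Mad2-GFP, beginning in G1. For each frame, define localization as the cell's brightest value after deconvolution, maximum projection and Laplacian-of-Gaussian filtering. Use 1.1 times the G1 maximum as the cutoff, and examine the frame where Clb2 begins its lasting fall.

A cell below the cutoff supplies a Mad2 clearance time, which is a proxy for final capture. A cell above it tells you only that signalling had not yet ended, so enter its time as a lower bound. Discarding those cells would favour fast attachers. Because slippage probably depends on how many kinetochores remain free, include it in the model as a competing route to exit.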